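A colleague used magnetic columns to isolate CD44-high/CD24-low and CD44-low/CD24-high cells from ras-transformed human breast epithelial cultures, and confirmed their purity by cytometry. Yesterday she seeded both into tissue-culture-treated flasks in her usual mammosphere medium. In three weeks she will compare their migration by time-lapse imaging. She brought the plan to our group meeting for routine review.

She should restart both in DMEM:F12 (1:1) supplemented with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, where attached fractions can stay distinct for about a month. However the cells were separated, mammosphere medium on adherent plastic is likely to lose her non-stem culture and let the stem-like one produce epithelial CD24-high cells within a fortnight. She would end up filming one mixed population. Because not all laboratories see this, she should check viability, morphology and CD44/CD24 weekly and before imaging.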